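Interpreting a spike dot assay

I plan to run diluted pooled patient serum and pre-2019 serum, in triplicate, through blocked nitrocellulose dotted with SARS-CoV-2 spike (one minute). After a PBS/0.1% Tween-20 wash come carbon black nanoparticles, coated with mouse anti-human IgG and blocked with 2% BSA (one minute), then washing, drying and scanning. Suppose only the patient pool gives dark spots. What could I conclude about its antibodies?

Carbon black adsorbs protein readily, so the particles could in principle darken a spot without their anti-IgG recognising anything. Here, though, their surface is already occupied by antibody and BSA, and the pre-2019 membranes carry the same spike and receive the same particles. Sticking to spike itself, or to ordinary serum proteins left on it, would darken those spots too. To mislead you, something peculiar to the patient pool would have to bind at the spike dots, survive the Tween wash and capture blocked carbon within a minute. That is far less likely than anti-IgG finding bound IgG, so it doesn't alter the reading.

You could conclude that the patient pool contains IgG that binds your SARS-CoV-2 spike preparation, and that such IgG is undetectable in the pre-2019 serum at the dilution tested. Consistent triplicates would show that the result is technically repeatable. It describes binding by the pool as a whole, so it doesn't tell you how many of the patients are positive or whether their antibodies neutralise the virus.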